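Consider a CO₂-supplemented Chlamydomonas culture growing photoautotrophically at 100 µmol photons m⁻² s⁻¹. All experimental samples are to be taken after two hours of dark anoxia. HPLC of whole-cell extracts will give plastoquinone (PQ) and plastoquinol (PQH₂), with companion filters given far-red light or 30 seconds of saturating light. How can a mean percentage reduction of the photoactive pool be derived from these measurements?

A whole-cell extract combines photoactive PQ with stored PQ, so its reduced fraction, F = PQH₂/(PQ + PQH₂), has two contributions. Write F = s + ax, where s is stored PQH₂ as a share of the total, a is the photoactive share, and x is the fraction of that pool reduced.

Assigning x = 0 to far-red light gives F_ox = s. Assigning x = 1 to saturation gives F_red = s + a. With s and a taken as constant, subtraction and division yield

100x = 100 × (F − F_ox)/(F_red − F_ox).

Trouble with the upper end arises under certain sustained lights. In one strain grown this way and lit on filters, five minutes of weak white light favoring photosystem II brings F to around two-thirds, past the saturating value of about half.

The samples here, however, come only from dark anoxia. Their mean reduction lies at or slightly below the saturating reference, so the ordinary scale accommodates it. Apply the formula to each replicate, average the results, and report the percentage with its uncertainty in the usual way.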